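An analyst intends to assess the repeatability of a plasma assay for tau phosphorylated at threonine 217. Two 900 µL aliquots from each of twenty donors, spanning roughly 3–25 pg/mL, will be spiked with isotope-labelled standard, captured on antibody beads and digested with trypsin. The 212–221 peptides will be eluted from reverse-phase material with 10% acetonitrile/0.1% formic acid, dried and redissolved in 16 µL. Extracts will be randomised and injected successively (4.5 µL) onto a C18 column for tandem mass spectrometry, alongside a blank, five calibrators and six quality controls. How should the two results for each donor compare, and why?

Taking tau as roughly 45 kDa, each aliquot holds about 60–500 amol of the phosphorylated form. Injecting 4.5 of 16 µL delivers at most about 17–140 amol. These amounts are far below normal bead and column capacities, and within reach of a sensitive targeted instrument.

Carryover matters most when the highest sample precedes the lowest. The range is only about eightfold, so a plausible carryover of 0.1% would inflate the low result by under 1%. A 10% error would require more than 1% carryover, which is unlikely for a short, fairly polar peptide that a normal gradient washes off C18. Randomisation prevents a consistent bias between duplicates, and the blank provides a check if placed after the top calibrator.

Elution with only 10% acetonitrile could leave some peptide behind, and drying could lose more. The matching labelled standard shares those losses, however, so even halving recovery would preserve the ratio. The cost would be weaker signal and poorer precision near 3 pg/mL, while severe loss would be evident in the standard's peak and the low calibrator.

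Each donor's two results should therefore agree closely, with no systematic difference or meaningful dependence on the preceding injection. A rough expectation is a coefficient of variation of 5–10%, perhaps 15% at the lowest concentrations, which is small beside the spread between donors. The aliquots contain the same analyte concentration and the standard corrects most recovery and ionisation differences, leaving mainly pipetting, capture, digestion and ion-counting variation.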